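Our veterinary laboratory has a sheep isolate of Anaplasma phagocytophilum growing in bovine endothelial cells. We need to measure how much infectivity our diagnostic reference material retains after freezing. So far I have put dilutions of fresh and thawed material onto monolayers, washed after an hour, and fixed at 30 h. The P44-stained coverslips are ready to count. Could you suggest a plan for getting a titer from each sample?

Your counts arise when infectious bacteria enter cells and establish separate vacuoles that never fuse. Eventually those vacuoles expel their contents and seed others, breaking the link with the inoculum. In RF/6A cells this starts around 18 h, and counts are roughly fourfold low by 26 h, so your 30 h coverslips may mislead.

The remedy in RF/6A cells is chloramphenicol at 16 h, which blocks the protein synthesis bacteria need to exit, followed by fixation at 24 to 26 h. That schedule comes from a single strain, so establish your own.

1. Move supernatant from an infected, washed culture onto fresh cells every hour, and identify when release begins.
2. Titrate each sample in duplicate twofold dilutions immediately after preparation or thawing.
3. About two hours before release, add chloramphenicol to 105 µM and maintain it until fixation.
4. Verify that vacuoles remain full and counts halve with dilution.
5. Calculate infectious units/ml as mean vacuoles per field × (well area ÷ field area) × fold dilution ÷ inoculum volume in ml.

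Dividing the thawed titer by the fresh titer gives the fraction retained.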